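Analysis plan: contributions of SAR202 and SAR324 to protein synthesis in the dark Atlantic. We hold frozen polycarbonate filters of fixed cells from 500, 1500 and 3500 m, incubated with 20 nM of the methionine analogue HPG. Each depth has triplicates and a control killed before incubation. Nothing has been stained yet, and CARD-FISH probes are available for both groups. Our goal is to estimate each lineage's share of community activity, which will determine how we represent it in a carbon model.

Lineage shares depend on detecting faint cells, because a group with many weakly labelled members loses disproportionately when they disappear into background.

We will therefore click before embedding, since the customary CARD-FISH order roughly doubles background. Bare wedges will receive 5–10 µM Alexa Fluor 488 picolyl azide in fresh copper mixture for 30 minutes in darkness. Ordinary azide would forfeit around half the positives. After washing and drying, we will embed in 0.1% low-melting agarose, permeabilise and hybridise using a different colour. Drying wedges face down on 3% gelatine-coated slides and removing the membrane should reduce background to about a third.

We will image at least 800 DAPI-stained cells per replicate at constant exposure, accepting coincident HPG signals above a cutoff that leaves under 2% of killed cells positive. Cellular activity equals mean grey value × signal area / incubation hours. A lineage's share is its summed activity divided by the community sum in the same fields.

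This combined workflow is unvalidated, so a pilot will check cell and signal retention at each stage. Estimates from 3500 m will be flagged as likely undercounts.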